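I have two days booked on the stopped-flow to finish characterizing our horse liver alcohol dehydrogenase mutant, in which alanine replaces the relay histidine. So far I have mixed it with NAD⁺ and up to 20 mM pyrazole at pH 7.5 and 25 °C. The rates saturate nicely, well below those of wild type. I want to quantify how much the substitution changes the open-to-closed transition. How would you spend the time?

Spend most of it on other traps. Your mutation may slow proton loss after pyrazole binds, and saturation cannot overcome a first-order step. Closure could be far faster than your plateau.

On the first day, compare pyrazole with trifluoroethanol, which forms no adduct, and caprate, which needs no deprotonation. Monitor protein fluorescence at 320–340 nm with 295 nm excitation. Begin around 2 µM sites, shooting enzyme against 0.05–1 mM NAD⁺ plus trap, and cover 4–30 mM for trifluoroethanol. Give wild type the same treatment. Extrapolate to saturation in both ligands and look for a loss confined to one trap.

On the second day, test any such slow rate against proton release, using phenol red in nearly unbuffered solution. Matching rates that climb with pH implicate deprotonation.

Afterward, fit the fastest trap's curves globally for closing and reopening. Assuming traps bind the closed enzyme, one pair of constants must serve all three. This strategy has been little tested and your best trap may still be partly limiting, so present model-dependent estimates. Should all three agree, keep your pyrazole analysis.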